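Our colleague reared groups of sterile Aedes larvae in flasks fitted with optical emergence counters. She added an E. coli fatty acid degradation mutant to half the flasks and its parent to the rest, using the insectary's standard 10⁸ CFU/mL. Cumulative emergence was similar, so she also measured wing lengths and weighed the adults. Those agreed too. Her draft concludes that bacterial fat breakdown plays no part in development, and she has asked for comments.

The data support a narrower statement, which is that the mutant works for rearing at the standard dose. Emergence, wing length and weight all came from animals given a large helping of broth-grown cells. That material can apparently substitute for what bacteria would otherwise make from the diet, so all three readouts could agree while missing a real contribution.

The essential revision is to add an inoculum of about 10³ CFU/mL, which obliges the bacteria to grow on the larval food.

1. She should establish that the parent supports reliable development from this dose, titrating upwards to the lowest effective one if necessary.
2. She should run both strains at the low and standard doses simultaneously, with washed cells, doses checked by plating, equal food and bacteria-free controls.
3. She should house sterile first instars individually, in about five independent replicates, and inspect them daily for 14 days. An emergence counter alone cannot separate deaths from stalled larvae.
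4. She should plate water samples through the experiment, and fourth instars as well, to establish whether the diluted mutant proliferates and colonises like its parent.
5. She should use a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, testing the strain difference within each dose with correction for multiple comparisons.

A low-dose shortfall with normal bacterial numbers would point to a metabolic contribution, and recovery at the standard dose would indicate masking. Restoring the gene should then restore adult yield. A shortfall with fewer bacteria could simply reflect weak growth or colonisation. She can describe the pathway as dispensable only if the low-dose confidence interval excludes a loss that matters, and she must name the dose and diet.

The evidence for this effect is narrow, coming from Aedes aegypti on fish food, and the dose at which it begins is unknown. Her own two-dose comparison will show whether it applies here.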